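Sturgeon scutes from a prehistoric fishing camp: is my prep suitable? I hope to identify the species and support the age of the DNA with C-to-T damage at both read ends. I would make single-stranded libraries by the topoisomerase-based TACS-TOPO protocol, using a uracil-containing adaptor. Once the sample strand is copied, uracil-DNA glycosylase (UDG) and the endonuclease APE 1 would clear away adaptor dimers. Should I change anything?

Best answer: Change the adaptor and drop the digestion. In ancient DNA prepared by TACS-TOPO, that combination wipes out C-to-T at the 3′ end, even with the copying done first. The 5′ damage remains, and yield, insert size and mapping rate look ordinary, so you could end up distrusting a perfectly good scute.

Order a short first adaptor, HPLC-purified and 5′-phosphorylated, with a dSpacer replacing the uracil near its 5′ end. A dSpacer is a stable residue that has no base. Put 1 µL of 25 µM stock into each 25 µL ligation, and copy the strand with Taq polymerase. Add neither UDG nor APE 1. Amplify with a uracil-tolerant polymerase, giving the PCR mix five minutes at 72°C before denaturation.

You will retain damage at both ends, with roughly the same yield and mapping rate. The price is weaker dimer suppression when there is very little DNA. Make the scute libraries this way, and run the poorest ones on a gel before pooling.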